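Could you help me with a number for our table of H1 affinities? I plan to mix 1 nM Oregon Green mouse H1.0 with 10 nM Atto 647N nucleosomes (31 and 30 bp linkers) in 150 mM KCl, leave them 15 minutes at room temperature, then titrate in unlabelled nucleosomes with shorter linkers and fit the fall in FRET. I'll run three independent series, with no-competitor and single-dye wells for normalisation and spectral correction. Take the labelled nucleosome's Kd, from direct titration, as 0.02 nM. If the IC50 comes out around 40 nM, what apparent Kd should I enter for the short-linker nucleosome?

The conversion assumes that FRET falls because H1 redistributes between the two nucleosomes and reaches equilibrium. With binding this tight, I would first ask whether it can leave quickly enough. Highly charged H1 should associate at roughly 10⁸ to 10⁹ per molar per second, so a Kd of 0.02 nM implies a bound lifetime of roughly one to ten minutes. Any direct handover to competitor would speed exchange without shifting the equilibrium. Both nucleosomes are also in large excess over H1 at the midpoint, so multiple loading is unlikely. With an ordinary incubation after adding competitor, simple exchange is a reasonable model.

At the midpoint, about 0.5 nM H1 is on each kind of nucleosome and almost none is free. That leaves 9.5 nM labelled nucleosome and 39.5 nM competitor unoccupied. Their ratio equals the ratio of the dissociation constants, giving 0.02 × 39.5/9.5 = 0.083 nM.

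Enter an apparent Kd of about 0.08 nM (80 pM), measured by competition, which is roughly fourfold weaker binding than your reference.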